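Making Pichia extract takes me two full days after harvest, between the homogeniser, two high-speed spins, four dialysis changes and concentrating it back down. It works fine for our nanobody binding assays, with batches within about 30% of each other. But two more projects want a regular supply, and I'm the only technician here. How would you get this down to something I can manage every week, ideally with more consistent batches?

I'd try dropping dialysis and concentration altogether, with fructose-1,6-bisphosphate (FBP) as the energy source. In crude Pichia extract it can beat creatine phosphate, probably because small molecules needed for glycolysis are retained. The fallback is one Sephadex G-25 step. Either should get you to a single day.

1. Harvest at a fixed OD and freeze washed, weighed pellets ahead. Consistent growth is your best route to consistent extract.
2. Lyse thick, at about 1 mL buffer per gram if your homogeniser allows, so you needn't concentrate. Keep pressure, passes and cooling constant.
3. Try one spin at 30,000 g for 30 minutes, avoiding the lipid and loose pellet. Keep the second if it stays cloudy.
4. If you need G-25, desalt cold into your usual dialysis buffer, loading at most a quarter of the bed volume. Pool only the richest fractions, to a fixed A280.
5. Flash freeze single-use aliquots and store at −80 °C, where they keep for months.

Crude extract may not suit your nanobody assay, so first compare crude, G-25 and dialysed portions of one lysate, rechecking the magnesium optimum. Give the crude portion 20 to 40 mM FBP without added NAD, which can lower yield, and the others your usual mix. If both shortcuts disappoint, try two one-hour dialyses in narrow tubing against 100 volumes.

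Once it works, one pooled batch a month may cover all three projects and will even out variation between cultures. Keep aliquots of a good batch as the reference for each new one.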